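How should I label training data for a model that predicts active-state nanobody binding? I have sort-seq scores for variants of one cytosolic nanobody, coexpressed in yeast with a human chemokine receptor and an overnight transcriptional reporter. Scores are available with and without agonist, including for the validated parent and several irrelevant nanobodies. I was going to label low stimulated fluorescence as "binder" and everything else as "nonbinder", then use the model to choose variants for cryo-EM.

Set the label direction from your parent's background-subtracted ratio to the irrelevant controls, calculated separately with and without agonist. Below saturation, output reflects surface receptor multiplied by signaling per receptor. Some pocket binders inhibit, while others boost output twofold to over tenfold, apparently by improving trafficking, so your labels could be backwards. If the parent enhances, label variants with elevated stimulated output and normal baselines as provisional positives. If it inhibits, use dim variants. Evidence for enhancement is limited, so verify representative clones by agonist-affinity shift before training.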